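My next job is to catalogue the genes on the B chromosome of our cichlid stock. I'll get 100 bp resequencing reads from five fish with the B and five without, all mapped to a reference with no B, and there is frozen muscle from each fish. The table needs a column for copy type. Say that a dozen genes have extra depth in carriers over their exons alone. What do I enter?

Entering "retrocopy" straight away could mislabel complete duplicates, which can look exon-only in short reads. I need long reads from these same fish, with and without the B. I'll align them with NGM-LR to compare intron coverage, and separately with splice-aware GMAP, since the standard run can miss real retrocopies. Carrier excess throughout the gene means the copies have introns. Excess only in directly joined exons means retrocopies, and intron excess plus direct joins means both. Any gene I can't resolve goes in as "exons amplified".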